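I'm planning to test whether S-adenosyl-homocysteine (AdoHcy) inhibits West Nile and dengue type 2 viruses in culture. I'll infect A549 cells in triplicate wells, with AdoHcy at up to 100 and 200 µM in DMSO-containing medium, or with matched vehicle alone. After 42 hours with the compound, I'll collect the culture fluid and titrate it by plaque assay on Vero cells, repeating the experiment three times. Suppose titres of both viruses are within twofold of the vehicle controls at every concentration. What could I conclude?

The obvious reading is that AdoHcy added to the medium does not appreciably inhibit either virus in A549 cells at the concentrations tested. Differences within twofold are about the size of ordinary variation in infection and plaque counting, whereas a useful inhibitor would usually give a dose-dependent fall reaching tenfold or more. Triplicate wells in three independent experiments should readily reveal an effect of that size.

One thing to consider is whether 100 to 200 µM AdoHcy harms the cells over 42 hours, since sick cells make less virus and can make a compound look antiviral. That would matter if titres had fallen, but here there is no fall to explain. To undo a negative result, toxicity would have to increase virus output by just enough to cancel real inhibition, at every concentration and for both viruses. That is implausible, and sustained yields suggest that the cells remained able to support replication. The matched vehicle wells account for the DMSO. Any AdoHcy carried into the plaque assay is heavily diluted and would also tend to lower counts, so it would not conceal inhibition.

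The straightforward reading holds. You can report that AdoHcy, at up to the 100 and 200 µM tested, produced no more than a twofold change in infectious West Nile or dengue type 2 virus yield from A549 cells at 42 hours. Show the log titres relative to vehicle with confidence intervals, using the three experiments as the independent replicates. This is compatible with AdoHcy inhibiting the viral methyltransferase in a purified system, because the compound enters cells poorly and is metabolized inside them. As a treatment added to these cultures, it has no meaningful antiviral activity.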